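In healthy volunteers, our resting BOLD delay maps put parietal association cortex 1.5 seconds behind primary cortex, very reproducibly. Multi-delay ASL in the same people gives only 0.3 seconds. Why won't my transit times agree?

They measure different things, so probably neither is wrong. ASL times the arrival of labelled blood from the neck, and 0.3 seconds is plausible for parietal cortex near the watershed. Your BOLD lag most likely reflects mainly a slower local haemodynamic response. Association cortex tends to respond later than primary cortex, so even a simultaneous neural or blood pressure change can look like a travelling wave. Passage through capillaries and veins also adds delay, and the balance is unsettled, so check it in your data.

With plenty of resting data, extract networks by spatial then temporal ICA, map lags against each network's own time course, and correlate these with your map. In visual cortex, do the same with a wide-field checkerboard (6 seconds on, 24 off). Agreement suggests the pattern can arise without a travelling trigger.

Also check venous weighting, since parietal regions lie near large draining veins. Mask out the sagittal sinus and voxels with the largest fluctuations, then recompute using identical grey matter regions for both methods. A shrinking gap implicates veins. Confirm that slice timing is accounted for in both datasets, too.

Next, check whether ASL is compressing the difference. If your longest post-labelling delay is about 2 seconds or less, or parietal fits sit near the prior, extend to 2.5 or 3 seconds, widen the prior and model the arterial component. That is unlikely to recover a whole 1.2 seconds.

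A BOLD run with a brief hyperoxic challenge tracks blood passage with little neural contribution, so a persisting lag supports transport, while a much smaller one favours response timing. Report BOLD lag and arterial transit time separately and compare their spatial patterns, which may match because late arrival and slow responses probably go together.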